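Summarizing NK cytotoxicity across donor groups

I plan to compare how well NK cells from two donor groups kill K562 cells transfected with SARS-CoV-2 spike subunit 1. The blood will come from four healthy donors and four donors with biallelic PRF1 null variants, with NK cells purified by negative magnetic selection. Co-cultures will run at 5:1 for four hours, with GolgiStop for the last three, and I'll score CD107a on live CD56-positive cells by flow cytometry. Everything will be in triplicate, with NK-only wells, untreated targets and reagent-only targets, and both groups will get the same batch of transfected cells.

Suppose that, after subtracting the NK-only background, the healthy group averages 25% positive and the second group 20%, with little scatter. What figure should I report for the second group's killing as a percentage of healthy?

You cannot report a killing percentage from these data. The ratio of 20 to 25 gives 80%, but that is the relative frequency of degranulating cells, and the second group's actual killing is probably close to zero.

CD107a reaches the NK cell surface when lytic granules fuse with the membrane. It usually tracks killing reasonably well, but biallelic PRF1 null variants break that link. These cells recognize targets and release granules normally, yet have no perforin to let granzymes into the target cytosol. Death receptor pathways will contribute little in four hours, especially against K562 cells, which are largely resistant to Fas-mediated killing. Tight replicates and shared targets cannot correct this, because the defect lies after the step you are measuring.

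Report that degranulation was 80% of the healthy level (20% versus 25% CD107a-positive). To compare killing, measure death of dye-labelled targets with a viability stain, or use chromium or calcein release. Run several effector-to-target ratios without GolgiStop, and correct for spontaneous death in transfected target-only wells.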